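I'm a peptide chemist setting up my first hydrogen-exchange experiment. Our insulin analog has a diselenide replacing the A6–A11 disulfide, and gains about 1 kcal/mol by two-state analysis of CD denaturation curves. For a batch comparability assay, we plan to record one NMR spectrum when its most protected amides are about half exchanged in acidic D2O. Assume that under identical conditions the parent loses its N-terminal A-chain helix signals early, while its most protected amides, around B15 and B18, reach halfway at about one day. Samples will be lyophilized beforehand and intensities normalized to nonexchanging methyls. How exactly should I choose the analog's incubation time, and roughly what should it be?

The tempting calculation is to convert 1 kcal/mol into about fivefold slower exchange at room temperature and incubate for five days. Acidic conditions favor the regime in which exchange tracks an opening equilibrium, so that part is reasonable. Methyl normalization handles concentration differences, and lyophilization limits residual water.

But the calculation also requires the stabilization measured by CD to apply to the particular opening that exposes B15 and B18. Your substitution sits at the N-terminal A-chain helix, whose early exchange shows that it opens while the B-chain core remains protected. Insulin is therefore not behaving as a single cooperative unit under these conditions. Better packing around the diselenide could stabilize that A-chain segment and shift the CD curve while doing much less for the B-chain amides. A two-state fit would hide the distinction.

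If those amides exchange only through the same complete unfolding that CD reports, the fivefold factor could still hold. I think a smaller effect is more likely, though my confidence is only moderate. The cost of guessing wrongly is considerable, since an unchanged one-day half-life would leave about 3 percent of the signal after five days.

I would therefore calibrate with one analog sample at the assay's exact pD, temperature and concentration. Record spectra immediately and at roughly 6, 12, 24 and 48 hours, continuing if more than half remains. Fit the normalized B15 and B18 intensities to exponential decays, and fix the batch incubation at ln 2 divided by their mean rate constant. Plan on roughly one day, with that measured half-life setting the final time.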